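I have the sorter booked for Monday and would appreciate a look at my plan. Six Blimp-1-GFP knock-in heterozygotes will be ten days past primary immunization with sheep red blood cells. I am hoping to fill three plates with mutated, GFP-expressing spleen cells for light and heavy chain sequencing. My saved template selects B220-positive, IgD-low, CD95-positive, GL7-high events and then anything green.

The customary GL7-high gate in your template cuts off mutated cells, apparently because GL7 falls while Blimp-1 rises. Remove that requirement, retain the other three, and draw your sort regions with GL7 on one axis and GFP on the other. Fill your plates from three regions: GL7-positive dim, GL7-positive bright, and GL7-low or negative bright. Do not pool in the GL7-negative dim corner, where germline cells predominate. That corner is poorly characterized, so give it a few separate wells on Monday and confirm its mutation status yourself.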